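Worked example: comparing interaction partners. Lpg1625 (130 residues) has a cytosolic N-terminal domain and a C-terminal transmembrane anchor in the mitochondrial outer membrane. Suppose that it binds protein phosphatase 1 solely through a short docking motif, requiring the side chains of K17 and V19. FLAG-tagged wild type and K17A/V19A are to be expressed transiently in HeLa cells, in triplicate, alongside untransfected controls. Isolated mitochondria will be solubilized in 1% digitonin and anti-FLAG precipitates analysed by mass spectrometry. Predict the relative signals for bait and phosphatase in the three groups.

Start with the bait. Residues 17 and 19 lie in the cytosolic domain, far from the C-terminal anchor that directs mitochondrial targeting. A loss of phosphatase signal could be misleading if the mutant were simply less abundant, but two substitutions in a short, exposed motif are unlikely to destabilize it much. The bait is also measured in every precipitate, so modest differences in expression can be normalized. Use peptides shared by both constructs, because K17A removes a trypsin cleavage site.

Next consider the phosphatase. Mild digitonin extraction should preserve its association with the wild type. The mutant lacks both required side chains and has no second binding site, so it should recover only what sticks to the beads. Untransfected cells contain phosphatase but no bait to capture it.

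The bait signal should therefore be high and roughly equal for wild type and K17A/V19A, and absent from untransfected controls. Protein phosphatase 1 should be strongly enriched with wild type, and at or near the untransfected background with K17A/V19A.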